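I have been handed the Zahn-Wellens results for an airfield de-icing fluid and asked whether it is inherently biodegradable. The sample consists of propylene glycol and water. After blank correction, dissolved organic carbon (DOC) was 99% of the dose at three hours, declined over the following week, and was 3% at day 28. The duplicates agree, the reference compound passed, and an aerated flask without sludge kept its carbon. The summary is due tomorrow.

I will report the fluid as inherently biodegradable on the DOC results, without ordering another test.

Before signing, I should consider when disappearing carbon would mislead me. That happens with polymers and other potentially sorbing chemicals. They can stay dissolved for three hours and later release fragments that attach to sludge or glass. For such a sample, I would want oxygen uptake and DOC from the same bottles before claiming biodegradation.

Here the only organic ingredient is propylene glycol. It is a small molecule that mixes freely with water and has negligible affinity for sludge. Microbes convert it into ordinary small metabolites, so there is no plausible source of persistent, sticky fragments. The flask without sludge also shows that aeration did not strip it out.

The usual calculation therefore applies. Removal relative to the three-hour value is 100 × (1 − 3/99), or about 97%. The controls are satisfactory, so my summary will read: "The fluid is inherently biodegradable, with 97% DOC removal after 28 days."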